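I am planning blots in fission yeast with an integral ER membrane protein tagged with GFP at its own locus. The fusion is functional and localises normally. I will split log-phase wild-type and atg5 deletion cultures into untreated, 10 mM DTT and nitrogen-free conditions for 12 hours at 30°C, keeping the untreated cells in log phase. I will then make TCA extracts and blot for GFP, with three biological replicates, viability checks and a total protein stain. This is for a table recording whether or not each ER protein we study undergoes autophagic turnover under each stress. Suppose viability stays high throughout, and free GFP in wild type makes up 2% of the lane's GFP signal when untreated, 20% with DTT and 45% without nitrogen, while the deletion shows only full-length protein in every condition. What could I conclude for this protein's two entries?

Free GFP appears because the folded tag resists the vacuolar proteases that destroy the rest of the fusion. Could it have come from somewhere else here? TCA leaves little opportunity for cleavage during extraction, and high viability argues against proteolysis in dying cells. More decisively, your atg5 deletion goes through the same stresses and handling, stays alive, and gives no fragment. Since the fusion is functional, normally localised and expressed from its own locus, there is also little reason to suspect disposal of a defective or overproduced protein.

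DTT needs a closer look, because while ER stress can send membrane to the vacuole, blocking disulphide formation could also hamper the maturation of vacuolar proteases passing through the ER. That would reduce GFP release, and would have made an empty lane hard to interpret. But you have 20% free GFP, so enough processing survives to be seen. At worst, you would be underestimating delivery.

The percentages could also rise without autophagy speeding up. Your untreated cells keep diluting their free GFP with new fusion protein, whereas stressed cells may grow slowly, make less fusion, or lose some to the proteasome. Could the band merely be left over from before treatment? To turn 2% into 20% that way, over nine tenths of the full-length protein would have to vanish while the old fragment persisted, and reaching 45% would take more still. Such a collapse would be obvious against your total protein stain. Smaller shifts could inflate the ratio, but autophagy would still have to release GFP during the stress, which is all your table asks.

So with those results across your three replicates, you can confidently enter yes for DTT and yes for nitrogen starvation, with no further experiment. Describe both as Atg5-dependent autophagic turnover detected by GFP release. The entries won't mean that the protein is selectively targeted, or that starvation degrades it about twice as fast, but your table needs neither claim.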